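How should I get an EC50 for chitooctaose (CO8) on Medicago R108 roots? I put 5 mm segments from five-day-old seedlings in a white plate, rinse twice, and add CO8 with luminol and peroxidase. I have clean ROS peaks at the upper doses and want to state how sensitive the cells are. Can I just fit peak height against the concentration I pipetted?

That fit is likely to understate their sensitivity. Medicago root chitinases can convert about half your CO8 to weaker fragments within 10 minutes, and rinsed tissue can retain and secrete more enzyme. You need to slow digestion while the roots are responding. Acetazolamide does this, giving a stronger ROS burst as well as earlier, more sensitive calcium oscillations.

1. Leave the segments overnight in 200 µL water per well.
2. Exchange the water for 1 mM acetazolamide and wait 30 minutes. Treat a parallel set with solvent only. Check that the compound dissolves, aim for 0.1% DMSO, and match solvent and pH everywhere.
3. Exchange again for 200 µL of CO8 with 10 µg/mL horseradish peroxidase and 20 µM luminol (or 0.5 mM L-012). **The inhibitor wells need 1 mM acetazolamide in this mixture too.** In both sets, span about 0.1 nM to 10 µM CO8, adjusting to reach both plateaus, and include CO8-free wells.
4. Read at once and capture the entire burst, for example over 40 minutes.
5. Subtract each set's own blank and fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope coefficient. Let the maxima differ.

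Report both EC50 values. The inhibited one should be nearer the cells' sensitivity, although it is still apparent because some digestion continues. How far a ROS EC50 moves is not established. You cannot calculate the shift from the half-life, since the burst is early and larger fragments retain activity.

To verify protection, analyse timed bath samples from both sets by MALDI-TOF in 2,5-dihydroxybenzoic acid, and inspect your stock for shorter oligomers. Acetazolamide also inhibits carbonic anhydrases, so test it with flg22 and with peroxide luminescence without tissue. Changes there point to side effects.

Skip the inhibitor if loss proves negligible or you want the natural response, digestion included.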